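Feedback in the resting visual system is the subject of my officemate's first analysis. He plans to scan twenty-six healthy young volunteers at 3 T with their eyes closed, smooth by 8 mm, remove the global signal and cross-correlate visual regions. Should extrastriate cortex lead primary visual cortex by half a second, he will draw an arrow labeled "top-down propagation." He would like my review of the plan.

Removing the global signal and trusting the remaining lags is nearly everyone's first move. However, lags within resting networks modestly track global-signal lags, so the regression can't be counted on to leave only neural timing. Visual regions have different vascular delays, and stimulating them simultaneously gives a lag pattern similar to that at rest. His arrow could appear without any feedback.

Since laboratories differ in what they find, he needs a comparison in his own volunteers. After the resting run, they should open their eyes for a wide-field checkerboard reversing at 6 Hz, in ten cycles of 6 s on and 24 s off. He should map task lags against the activated region's mean, and resting lags against the gray matter mean before any global regression. Within that region, he should center the two maps, correlate them and compare their range in seconds.

I recommend approval once this run is included. He should expect a correlation near 0.6. If it comes with comparable lag sizes, he should delete the arrow and present vascular response timing as a plausible main source of the lead.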